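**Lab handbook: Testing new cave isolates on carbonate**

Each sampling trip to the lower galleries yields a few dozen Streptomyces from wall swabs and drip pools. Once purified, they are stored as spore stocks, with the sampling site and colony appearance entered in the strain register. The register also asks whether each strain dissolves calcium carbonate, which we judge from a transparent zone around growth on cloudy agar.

1. Pour minimal agar with 2 g/l CaCO₃, leaving out all sugar. Although glucose promotes halos on dilute nutrient agar, on this base it can hide most dissolvers.
2. Pour a matching batch with 5 g/l glucose, because some strains may need it.
3. Inoculate both with every strain and keep them at 28°C for four weeks. Include uninoculated plates to reveal spontaneous clearing.
4. Record growth and halos separately, since thriving colonies can still be suppressed.
5. Accept clearing on either medium, noting which, because glucose's effect may differ between collections.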